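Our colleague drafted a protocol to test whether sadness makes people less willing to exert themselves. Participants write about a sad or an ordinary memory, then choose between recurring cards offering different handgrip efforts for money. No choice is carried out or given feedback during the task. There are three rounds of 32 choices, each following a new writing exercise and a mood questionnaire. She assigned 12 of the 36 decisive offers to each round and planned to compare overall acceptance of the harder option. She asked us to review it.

Two thirds of the decisive offers come after the second or third writing exercise. A repeated induction can keep moving questionnaire scores while its hold on decisions weakens sharply, so this protocol could pass every mood check and still dilute the effect it seeks. We recommend five changes.

First, reorder the offers. If four fillers are essential, put 28 decisive offers in round 1 and the remaining eight at the very start of round 2. Secondary offers follow, and will probably understate any mood effect.

Second, cost both schedules with R = Σ w_b × λ^(b−1). Here w_b is the share of decisive offers in round b, λ is the fraction of the effect retained per round, and R is the pooled effect relative to round 1. Assuming λ = 0.45, her draft gives 0.55 and the revision gives 0.88. Sample size scales roughly as 1/R², so the multipliers are about 3.3 and 1.3. With a gentler λ = 0.7, they are about 1.9 and 1.1.

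Third, decide whether the eight overflow offers are worth keeping. From pilot data, estimate the average choice proportion p and the within-group variance of true proportions τ². Compute R/√(τ² + p(1−p)/n) for n = 28 and n = 36, each with its own R, and take the higher.

Fourth, preregister the round 1 group contrast as primary. If the overflow stays, counterbalance offers across rounds and fit a mixed-effects logistic regression with group, round and their interaction. Code round 1 as zero, making the group coefficient the initial effect.

Fifth, plot the group difference in choices by round and by position within rounds. Evidence on the rate of decline is sparse, and memory writing may have its own rate. An even spread would be reasonable if her pilot showed a stable behavioral effect.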